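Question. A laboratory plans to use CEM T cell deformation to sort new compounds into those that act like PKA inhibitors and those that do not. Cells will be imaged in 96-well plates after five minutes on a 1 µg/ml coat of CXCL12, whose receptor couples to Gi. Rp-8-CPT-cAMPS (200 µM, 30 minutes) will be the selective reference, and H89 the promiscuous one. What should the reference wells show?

Model answer. The selective standard works by competition with a substance that cells produce, and it is being used under heavy stimulation. If stimulation supplies more of that substance, a standard can appear inactive even though its target drives the response.

Rp-8-CPT-cAMPS competes with cAMP, whereas H89 competes with ATP. Receptor coupling does not settle which way cAMP moves: in this line CXCL12 rapidly increases it, in part through calcium. H89 should therefore block deformation, while the Rp compound should round resting cells but let stimulated ones deform. Competition is the probable explanation, although it has not been measured directly. The laboratory could conclude that blocking deformation signifies off-target activity, and so misclassify true PKA inhibitors.

The selective reference can regain its effect with a three- to fourfold weaker stimulus. Before treating H89's action as off-target, the laboratory should keep the antagonist concentration fixed and reduce the coat to about 0.3 µg/ml, where deformation should be inhibited. It should verify a clear vehicle response there, express each result relative to unstimulated wells given the same drug, and only then begin sorting compounds.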